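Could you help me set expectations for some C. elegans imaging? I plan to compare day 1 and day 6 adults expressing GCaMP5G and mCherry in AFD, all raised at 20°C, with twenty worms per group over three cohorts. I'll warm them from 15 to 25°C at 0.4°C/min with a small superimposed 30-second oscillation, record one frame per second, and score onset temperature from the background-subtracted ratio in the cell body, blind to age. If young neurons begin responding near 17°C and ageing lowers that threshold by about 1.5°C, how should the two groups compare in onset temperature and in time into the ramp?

If I imagine getting the wrong answer despite clean ratios and blind scoring, I first look at the start of the ramp. The older neurons should respond near 15.5°C, only half a degree above the starting point. Any with thresholds below 15°C would respond immediately, and I would underestimate the shift. Still, the typical old worm gives me about 75 frames, or two and a half oscillations, before onset. That is enough to score, and clipping the earliest responders would leave the median intact provided they are a minority and I keep them in.

Next I consider the wait before recording. AFD adjusts its threshold to recent temperature, partly within minutes, so holding one group longer at 15°C could mimic ageing without showing in mCherry. But that would need a consistent difference in handling, and the same short hold for both ages makes it unlikely.

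Finally, the oscillation could carry the temperature across threshold slightly early and group onsets on its rising phases. The ramp advances only 0.2°C per cycle, so I would expect uncertainty of roughly that size, shared by both groups. The expected difference spans seven and a half cycles, so this cannot erase it.

I therefore expect day 1 neurons to begin responding near 17°C, about 5 minutes into the ramp, and day 6 neurons near 15.5°C, about 1.25 minutes in. The older group should respond about 1.5°C lower and 3.75 minutes, or 225 frames, earlier. I would take onset temperatures from the measured trace at the sample and record any neuron active from the outset as having a threshold at or below 15°C.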